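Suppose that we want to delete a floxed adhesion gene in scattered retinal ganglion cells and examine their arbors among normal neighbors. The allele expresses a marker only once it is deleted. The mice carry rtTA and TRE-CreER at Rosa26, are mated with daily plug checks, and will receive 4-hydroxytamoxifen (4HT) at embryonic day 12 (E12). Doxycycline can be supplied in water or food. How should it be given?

In most mosaic knockouts one fears that marked cells are not the mutant ones, but here a single event produces both deletion and marker, so marked cells will be mutant provided that we pair the floxed allele with a null.

The harder matter is that an inducible gene will not be needed until development is well advanced. It seems economical to leave it off until then. Yet a promoter's ability to respond can lapse during a long developmental silence, probably through epigenetic changes, so the time to induce it may come well before the time to use it.

In this cross, the vulnerable promoter is the one making CreER. Starting doxycycline at E9 or E10 would leave little enzyme for 4HT to activate, and larger injections would not make up the deficit. Few or no marked cells would appear, and we might conclude that ganglion cells die without the adhesion gene.

The workable interval is an empirical fact about this driver: begin doxycycline at E2–E4, although recombination is more than a week away. A sensible pilot uses 1 mg/mL in drinking water from E3 to E13, with one intraperitoneal 4HT injection at E12. Starting after about E5 is too late, while exposure from conception permits some recombination without 4HT and blurs the time of deletion. Include doxycycline-only litters to measure that background. Because floxed alleles differ greatly in sensitivity, titrate 4HT for this allele, holding the E3 start constant.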